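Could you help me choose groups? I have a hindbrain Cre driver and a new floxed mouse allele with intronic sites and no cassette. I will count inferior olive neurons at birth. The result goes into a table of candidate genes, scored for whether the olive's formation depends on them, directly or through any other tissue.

The natural comparison, Cre;fl/fl against Cre;fl/+, changes the amount of engineering along with the deletion, and side effects of a tool are easily mistaken for its intended action. Floxed alleles can be almost null without Cre, making a body-wide defect look local. A claim about where the gene acts would therefore need protein and anatomy from Cre-negative homozygotes.

Your table, however, accepts action through any tissue. Whether Cre or the insertions disable the gene, a resulting loss of the olive earns the same entry.

Use Cre;fl/fl and Cre;fl/+ littermates, and count matched sections blind. If the olive is depleted in the homozygotes, list the gene as required.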